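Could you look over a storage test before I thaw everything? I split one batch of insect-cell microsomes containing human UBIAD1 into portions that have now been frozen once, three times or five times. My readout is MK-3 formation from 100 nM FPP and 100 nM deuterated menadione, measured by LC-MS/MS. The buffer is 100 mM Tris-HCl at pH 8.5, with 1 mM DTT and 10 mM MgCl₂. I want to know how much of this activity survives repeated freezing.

Your buffer suits the job. Added magnesium becomes a problem when these microsomes make MK-4 from GGPP, because it suppresses that reaction. Your donor is FPP, whose conversion it stimulates, so keep the 10 mM and run an ordinary stability comparison.

Thaw the portions together on ice and resuspend them evenly. Set up replicate 1 mL reactions with 5 µg protein each, using one master mix with fresh DTT. Include mock-infected and no-DTT controls. Incubate at 37 °C for three hours, taking earlier samples to confirm that product is still accumulating linearly. Then add ethanol and internal standard, extract with hexane and measure MK-3.

After subtracting background, calculate the percentage retained as 100 × (rate of the refrozen portion / rate of the once-frozen portion). Report it as FPP-dependent activity, along with the buffer composition.

Buffer responses do vary between labs, so check that a little of the once-frozen material gives a clear signal before committing the rest. If it does, carry on as planned.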